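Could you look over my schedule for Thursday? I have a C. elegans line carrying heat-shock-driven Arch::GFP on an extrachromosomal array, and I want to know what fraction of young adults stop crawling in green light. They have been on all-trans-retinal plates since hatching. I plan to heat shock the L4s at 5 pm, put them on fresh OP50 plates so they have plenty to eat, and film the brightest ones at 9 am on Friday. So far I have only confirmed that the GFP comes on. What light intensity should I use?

Put retinal in the fresh plates that the worms go onto after heat shock. Without it, expect essentially no paralysis at any of the usual intensities. The free retinal they carry seems to become inadequate within about 6 hours, and Arch takes about 12 hours to reach full effect, so your supply would fail before most of the protein was ready. Choosing bright worms will not help, because the GFP glows whether or not Arch is loaded.

1. Seed Thursday's recovery plates with OP50 containing 500 µM all-trans-retinal.
2. Heat shock late L4s at 37°C for 30 minutes, then leave them on those plates at 20°C in darkness.
3. Induce two comparison groups as well. One never receives retinal, and the other follows your original schedule. I expect them to behave alike.
4. Film at 9 am as planned. Sixteen hours is within the best window of 12–24 hours, and most of the response is gone by three days.
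5. Divide the 550 nm power at the plate by the illuminated area, and run an intensity series. Roughly half should stop at 2–5 mW/mm², and nearly all at 11–16 mW/mm².
6. If you need plain plates, transfer at 5 pm on Friday. Arch that has bound retinal keeps working for at least another day. Pilot any transfer between 3 and 24 hours after induction.
7. If a batch recovers without retinal, supply it at 24 hours and wait at least 3 hours before filming. Use the same 3-hour feed on any fluorescent worms that ignore the light, since a restored response points to missing cofactor.

The evidence for these timings is thin, and depletion is inferred from behavior, so let your controls confirm them. Recheck them if you change the opsin, stage, temperature or dose, and remember that a crawling worm may still be weakly silenced.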